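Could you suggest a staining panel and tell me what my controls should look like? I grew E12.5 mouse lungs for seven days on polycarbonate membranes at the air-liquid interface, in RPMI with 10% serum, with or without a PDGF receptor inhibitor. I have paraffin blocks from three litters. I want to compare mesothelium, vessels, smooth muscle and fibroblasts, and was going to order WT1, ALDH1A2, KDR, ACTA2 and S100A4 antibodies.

Plan for controls that may show no recognizable mesothelial outline, on top or underneath. Both WT1 and ALDH1A2 can be unfaithfully expressed after a week in these conditions, so using the pair offers no protection against wrongly blaming your inhibitor.

1. Change the order. Replace KDR, which is also unreliable, with EMCN. Keep ACTA2 or use TAGLN, and add POSTN. These should resemble embryonic tissue. S100A4 is usable, but may give only part of its usual pattern.
2. Pilot the panel on day-seven controls from each litter, including uncultured E14.5 lung processed identically. Failure confined to explants suggests a culture effect.
3. Keep whatever marks the right structures consistently. My advice rests on limited descriptive evidence, so your pilot has the final say.
4. Unless WT1 or ALDH1A2 passes, put down mesothelium as not assessable and skip coverage measurements. Tell your scorer that gaps or stray staining alone do not indicate injury.
5. Have the controls scored blind, and repair any criterion they fail.

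If mesothelium is essential, run a time course from explantation to look for a usable earlier window.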